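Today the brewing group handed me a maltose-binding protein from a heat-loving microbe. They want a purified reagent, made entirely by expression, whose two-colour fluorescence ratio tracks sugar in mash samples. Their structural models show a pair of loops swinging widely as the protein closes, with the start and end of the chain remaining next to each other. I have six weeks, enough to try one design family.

The swinging loops tempt me, but wedging two fluorescent proteins into them could cripple the fold or hinge. The quiet ends deserve first try, since FRET also senses angle and closure may turn tightly attached fluorophores.

I'll put the donor on one end and the acceptor on the other, testing all combinations of native and circularly permuted versions without guessing favourites. A hit must repeatedly raise one emission peak and lower the other when maltose is added. This bet has thin support, so if nothing responds I'll move to exposed loops clear of the pocket.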